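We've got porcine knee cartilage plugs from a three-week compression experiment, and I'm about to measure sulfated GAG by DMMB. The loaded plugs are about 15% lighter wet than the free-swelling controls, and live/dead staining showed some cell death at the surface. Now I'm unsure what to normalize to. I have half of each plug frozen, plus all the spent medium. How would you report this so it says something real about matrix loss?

Report the percentage of each plug's sGAG released into the medium. Wet weight is confounded by water loss, and DNA by cell death.

1. Weigh the frozen half, lyophilize, reweigh and digest in papain (125 µg/mL, 60 °C, overnight).
2. Assay digests and medium against chondroitin sulfate standards in digest buffer and unused medium, respectively.
3. Scale to the whole plug by wet weight fraction, and sum concentration times volume across medium changes.
4. Divide cumulative medium sGAG by medium plus plug sGAG.

Show absolute amounts retained and released too, since greater release with unchanged tissue content suggests increased turnover rather than depletion. Add sGAG per dry weight as a secondary measure, and report viability separately. Matched day-zero tissue, if available, would let you estimate net synthesis.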